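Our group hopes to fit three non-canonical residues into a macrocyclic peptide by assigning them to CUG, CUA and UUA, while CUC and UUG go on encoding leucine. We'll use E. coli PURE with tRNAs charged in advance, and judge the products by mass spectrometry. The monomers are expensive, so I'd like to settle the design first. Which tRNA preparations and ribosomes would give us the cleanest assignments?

The usual shortcut is to transcribe only Leu(UAG) and Leu(UAA), which wobble broadly, and keep the other three native for efficiency. In PURE, those retained natives cause extra codon sharing, even when the ribosomes are hyperaccurate. Make all five as unmodified transcripts, including the two that will carry ordinary leucine, and translate with mS12 ribosomes. Since you have non-canonical residues, begin with 15 µM of each precharged tRNA and budget for roughly a quarter of normal yield. Check each codon's product by mass, then increase any outcompeted tRNA toward 30 µM.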